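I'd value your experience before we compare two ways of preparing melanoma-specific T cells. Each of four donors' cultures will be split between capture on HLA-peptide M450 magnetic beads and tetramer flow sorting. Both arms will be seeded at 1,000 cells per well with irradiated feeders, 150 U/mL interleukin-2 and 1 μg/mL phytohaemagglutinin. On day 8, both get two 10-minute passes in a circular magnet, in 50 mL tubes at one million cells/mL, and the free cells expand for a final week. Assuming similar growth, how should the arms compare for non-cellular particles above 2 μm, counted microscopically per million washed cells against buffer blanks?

The one particle source unique to the capture arm is the beads. At 4.5 μm they would be counted, and they don't degrade in culture, so I'd want to estimate how many could reach the final sample.

Beads enter only at sorting and cannot multiply. Allowing for free beads collected alongside the captured cells, suppose you seed roughly 10 to 100 per cell. A few hundredfold expansion by day 8 would bring that down to something like 30,000 to 300,000 per million cells before any removal.

Could they escape the magnet by staying attached to cells? After eight days of division, most cells will carry none, and a cell still holding an M450 bead is pulled to the wall with it, just as it was during capture. Attachment therefore costs you a few cells, but it doesn't carry beads into the free fraction. Beads this large also separate readily within ten minutes from a dilute suspension in a magnet made for those tubes.

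If each pass removes roughly 99%, two leave about 3 to 30 beads per million cells. Another week of perhaps tenfold growth takes that to around 0.3 to 3. These are rough figures, but even the upper end would be hard to pick out microscopically from the ordinary background of plastic fragments, fibres and protein aggregates.

That background should be shared, since both arms get the same feeders, medium, tubes, magnet handling and washes. Tetramers themselves are far below your size cutoff, and similar growth keeps the denominators comparable.

I'd expect the two arms to have essentially the same low particle counts, at or near the buffer blanks, with no consistent excess from bead capture across the four donors.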